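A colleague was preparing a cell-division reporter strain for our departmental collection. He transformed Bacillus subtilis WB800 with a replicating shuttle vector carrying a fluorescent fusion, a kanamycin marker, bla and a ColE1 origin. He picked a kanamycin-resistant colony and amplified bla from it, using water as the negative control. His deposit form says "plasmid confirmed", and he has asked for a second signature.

The form should wait, because neither observation establishes a replicating plasmid. Although its usual genotype omits the fact, WB800 contains a pBR322-derived insertion at ispA with bla, the ColE1 origin, much of tetA and cat. Untransformed cells should yield the same band, which a water control cannot expose. The shared backbone also lets the vector recombine into the chromosome and bring kanamycin resistance along. Even fluorescence or a reporter amplicon could come from an integrated copy.

The simplest lasting fix is to remake the strain in a host without vector remnants, such as KO7. If WB800 is essential, he should purify several colonies and extract plasmid from them and from the parent, pretreating with lysozyme at 1 mg/mL for 30 minutes at 37 °C. He should load intact and restriction-digested samples beside his input vector.

I would sign for a clone with free plasmid and a complete matching digest, provided the parent shows neither. His current clone may qualify, since the frequency of integration is unknown, but that gel should accompany the deposit.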